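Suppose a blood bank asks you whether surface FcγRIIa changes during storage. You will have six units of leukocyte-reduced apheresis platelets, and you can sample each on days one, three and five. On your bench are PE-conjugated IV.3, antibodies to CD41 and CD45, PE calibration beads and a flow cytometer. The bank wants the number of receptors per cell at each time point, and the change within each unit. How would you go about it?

Before counting with IV.3, ask whether the cells you will gate carry FcγRIIb. In fresh blood, saturating IV.3 binds that receptor on B cells, so it can give too high an FcγRIIa count on cells that have it. For those cells, the default is to apply unlabeled 2B6 N297Q at 10 µg/mL beforehand. Results are not uniform across laboratories, so you would also check your cells with and without it.

Now look at what is in these bags. Platelets have FcγRIIa and no FcγRIIb. There is nothing on them for 2B6 to block, and the standard method is the right one.

First, titrate IV.3 on a fixed number of platelets and choose a concentration on the plateau. Below saturation, some receptors go unlabeled and your count comes out low.

Second, on each sampling day, dilute the platelets to that same number, handling them gently so that they don't clump. Stain duplicate tubes with CD41, CD45 and saturating IV.3, giving the IV.3 about 20 minutes as a starting point. Prepare a fluorescence-minus-one tube containing everything except IV.3.

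Third, acquire the samples and the beads at identical PE settings. Gate single CD41-positive, CD45-negative events, which leaves out any remaining white cells.

Fourth, use the bead curve to convert the median fluorescence of each tube to PE molecules per platelet. Subtract the fluorescence-minus-one value, and divide by the number of PE molecules per antibody. That gives you antibodies bound per platelet, your estimate of receptor number.

Finally, average the duplicates and compare days three and five with day one within each unit, using a single antibody lot throughout.

Notice that it was the cell type that settled the protocol. For these platelets, stain with saturating IV.3, leave out 2B6 and report the signal as FcγRIIa.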